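Lung alveolar cells taken from tissue are grown alongside supporting cells called fibroblasts. Give stem-cell-derived alveolar cells the same companions, for fairness, and they lose identity markers. They then seem a poorer imitation of the tissue cells than they really are.

Simulators meet a similar problem when they scale magnesium and calcium charges by one factor. Magnesium behaves acceptably, but calcium can bind too weakly, probably because it really retains more charge. In each field, a provision suited to one candidate makes the other look defective.

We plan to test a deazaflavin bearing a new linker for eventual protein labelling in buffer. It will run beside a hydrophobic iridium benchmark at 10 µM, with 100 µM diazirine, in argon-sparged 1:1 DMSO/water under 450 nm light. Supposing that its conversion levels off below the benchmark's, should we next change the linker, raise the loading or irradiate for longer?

All three options retain a condition that suits the reference, and such conditions can impair the newcomer being measured. DMSO is to the iridium complex what fibroblasts are to the tissue cells. The derivative, like calcium, could be blamed for a shortfall imposed by the method, prompting needless synthesis.

Unlike a scaling error, this handicap destroys material. Illuminated deazaflavin oxidises DMSO to dimethyl sulfone and decomposes faster as a result, so its activity reads low. Extra light cannot restore lost catalyst. Whether the linker changes this behaviour is unknown, so examine the solvent first.

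1. Compare the derivative's absorption before and after irradiation, and seek dimethyl sulfone near 3.1 ppm by ¹H NMR.
2. Repeat in 980 µL PBS, adding 10 µL each of two DMSO stocks: diazirine at 10 mM and catalyst at 1 mM. Confirm that everything dissolves at this 2% carryover.
3. Sparge for 10 minutes, then irradiate for 1, 2, 5 and 15 minutes, keeping the benchmark in DMSO/water.
4. Consider redesign only if the derivative also disappoints in PBS.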